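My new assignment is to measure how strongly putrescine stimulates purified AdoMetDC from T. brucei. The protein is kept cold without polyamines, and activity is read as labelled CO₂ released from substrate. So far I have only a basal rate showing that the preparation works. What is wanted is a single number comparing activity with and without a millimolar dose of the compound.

I mustn't confuse plenty of activator with fast activation. Here the response apparently builds slowly, so an immediate assay could miss much of it. Substrate therefore goes in last. Beforehand, two closed tubes of enzyme get about two hours at 37°C, with 4 mm-scale dosing avoided in the control: one receives 4 mM putrescine and the other only buffer. My number is their rate ratio after background subtraction. The timing rests on a reported observation, as does the stability of basal activity. Sampling both tubes over three hours will show whether stimulation levels off and the baseline holds.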